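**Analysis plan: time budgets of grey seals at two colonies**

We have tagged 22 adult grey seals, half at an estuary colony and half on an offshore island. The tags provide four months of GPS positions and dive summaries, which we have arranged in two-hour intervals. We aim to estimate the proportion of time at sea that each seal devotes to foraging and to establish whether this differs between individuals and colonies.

Before comparing budgets, we will fit two pooled hidden Markov models: search and transit, and focused search, broad search and transit. A lone search state can push loose searching into transit, unevenly among seals, making different search scales resemble different foraging effort. We will map both classifications and retain the third state if it forms coherent stretches and restricts transit to fast, directed swimming. BIC alone will not decide. We will report each seal's focused, broad and total search as putative foraging, stating which individual and colony differences persist under both models.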